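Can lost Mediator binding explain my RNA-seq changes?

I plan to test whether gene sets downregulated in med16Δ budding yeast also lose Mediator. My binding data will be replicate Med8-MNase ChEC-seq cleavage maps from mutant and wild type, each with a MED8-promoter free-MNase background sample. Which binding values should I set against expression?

Deleting Med16 increases that background signal in budding yeast, so fusion/control can suggest false losses. Compare depth-scaled controls in your scoring windows, and fusion levels by western. If both hold steady, divide normally. If fusion abundance changes, try rapid Med16 depletion and recheck.

If only the control shifts, also calculate each library's log2(upstream/gene-end signal) with 500 bp windows, a serviceable though not demonstrably better score. It needs unbound gene ends without selective accessibility changes, and low, similar control ratios clearly below the wild-type fusion's. Relate expression only to gene-set changes that both scores show.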